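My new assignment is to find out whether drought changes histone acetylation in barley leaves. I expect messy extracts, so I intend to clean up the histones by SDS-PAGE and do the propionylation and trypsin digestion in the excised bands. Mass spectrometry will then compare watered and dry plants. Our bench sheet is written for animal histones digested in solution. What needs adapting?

The gel is what I need to allow for. Our sheet calls for an hour with 1% phenyl isocyanate, which leaves a sizable part of a gel-derived histone digest without its N-terminal label. That would drain signal from the peaks I want to compare.

Under the hood, I'll make up 5% reagent in acetonitrile on the spot and pipette 3 µl into each 10 µl of peptides at pH 8.5. I can expect fuller labeling, if not necessarily total. Both sets of barley samples will get that dose for 90 minutes at 37 °C.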